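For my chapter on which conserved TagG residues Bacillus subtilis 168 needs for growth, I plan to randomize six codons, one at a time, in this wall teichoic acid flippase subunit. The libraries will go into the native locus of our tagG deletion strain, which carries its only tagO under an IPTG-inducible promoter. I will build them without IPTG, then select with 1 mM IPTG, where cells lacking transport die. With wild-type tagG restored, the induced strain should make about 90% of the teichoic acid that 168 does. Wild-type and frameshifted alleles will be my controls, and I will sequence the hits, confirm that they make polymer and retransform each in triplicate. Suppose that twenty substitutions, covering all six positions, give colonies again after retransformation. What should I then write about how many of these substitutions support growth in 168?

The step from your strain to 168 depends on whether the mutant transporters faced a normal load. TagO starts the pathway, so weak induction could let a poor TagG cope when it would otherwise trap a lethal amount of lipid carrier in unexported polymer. We need to ask whether anything in your design measures that load. Polymer made with an efficient wild-type transporter is an indirect guide at best, since wall content could approach normal while precursor supply remains well below that in 168. Detecting polymer in a mutant shows only that some export occurs, and three retransformations show only that the rescue repeats under induction. An allele with almost no spare capacity could pass both tests. Because you are altering conserved residues, that could describe most of your hits.

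The chapter should therefore say that twenty substitutions permit growth with tagO induced by 1 mM IPTG, while their ability to support growth in 168 is still unknown. Allow for the possibility that most will not.

I would rebuild every allele at its native locus in a strain with native tagO control and a second, inducible wild-type tagG. Keep that copy on during construction, score growth when it is off, and confirm the survivors by deleting it. Those survivors give you the count for 168.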